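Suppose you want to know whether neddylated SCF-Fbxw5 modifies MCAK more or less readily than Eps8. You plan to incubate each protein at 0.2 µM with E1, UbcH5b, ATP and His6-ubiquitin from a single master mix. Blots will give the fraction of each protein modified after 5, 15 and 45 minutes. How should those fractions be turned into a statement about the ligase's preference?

A quick ratio of the fractions could underrate MCAK, which this ligase modifies much faster with untagged ubiquitin than with His6-ubiquitin.

Early in a reaction, the modified fraction is approximately F = k × t, where k is the rate constant with untagged ubiquitin. Let the tagged stock multiply that rate by s. At equal times:

F(MCAK)/F(Eps8) ≈ [k(MCAK)/k(Eps8)] × [s(MCAK)/s(Eps8)].

You want the first bracket. Sharing a master mix removes the second only if both proteins are slowed equally. For MCAK, s is well below one. Eps8 looks unimpaired after 90 minutes with UbcH5b, but so long an incubation could conceal slowing. Equal factors therefore cannot be assumed.

With untagged ubiquitin, both factors equal one by definition. So use it at 75 µM, with 0.2 µM substrate, 170 nM E1, 1 µM UbcH5b, 0.15 µM neddylated ligase and ATP at 30°C. Blot for each substrate, subtract its no-ligase background, and take the ratio while both fractions are still rising roughly linearly.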